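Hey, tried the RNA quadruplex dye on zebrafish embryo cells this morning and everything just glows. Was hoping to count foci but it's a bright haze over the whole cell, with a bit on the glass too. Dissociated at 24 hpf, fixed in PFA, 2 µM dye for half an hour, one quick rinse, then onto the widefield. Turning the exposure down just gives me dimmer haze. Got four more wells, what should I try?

My best bet is too much free dye, since 2 µM with one rinse leaves plenty behind and you can see it on the glass. Widefield also adds out-of-focus light, especially in rounded cells, and PFA and yolk can contribute autofluorescence.

First, wash today's well three times for five minutes in PBS and reimage. If the haze drops, you have much of your answer. Then use the same washes and fixed imaging settings for the remaining wells:

1. Leave one without dye. If it glows similarly, the problem is autofluorescence, so next time deyolk thoroughly and quench with 0.1 M glycine after fixing.
2. Stain one with 0.5 µM for 30 minutes.
3. Stain one with 0.1 µM for 30 minutes.
4. Hold the last until you have a good concentration, then permeabilise with 0.1% Triton for five minutes and treat with RNase A (100 µg/mL, one hour, 37°C) before staining. Compare it with a similarly permeabilised well, such as the reused no-dye control. Loss of foci supports RNA binding.

Spin the diluted dye before use, as aggregates can pass for foci. If the glass clears but the cells stay hazy, try confocal, or deconvolve z-stacks taken with a 60x or 100x oil objective. Signal that remains smooth but is RNase sensitive may really be diffuse, so measure intensity per cell instead.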